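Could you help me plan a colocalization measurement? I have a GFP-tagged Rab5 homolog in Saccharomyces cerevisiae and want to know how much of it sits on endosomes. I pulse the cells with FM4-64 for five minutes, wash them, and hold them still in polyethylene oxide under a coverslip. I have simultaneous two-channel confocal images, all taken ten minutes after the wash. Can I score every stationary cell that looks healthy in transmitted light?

Yes, you can. Extra screening is needed in live Tetrahymena, which can develop apparent multivesicular phagosomes that collect FM4-64 during immobilization, especially in polyethylene oxide. Your cells are budding yeast, which have walls and do not phagocytose, so that reason for rejecting cells is absent.

Include all healthy, stationary, focused cells. Threshold the two channels separately to retain bright structures. For each cell, divide the GFP intensity in pixels shared by both masks by the intensity in the whole GFP mask. Do the same for the dye and report both fractions.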